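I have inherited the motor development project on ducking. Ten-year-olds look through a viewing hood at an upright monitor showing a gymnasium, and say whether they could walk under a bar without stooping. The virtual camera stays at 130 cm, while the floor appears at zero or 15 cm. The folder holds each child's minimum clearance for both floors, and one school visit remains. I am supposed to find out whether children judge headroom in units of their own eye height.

My first impulse is to divide by 130 and 115 cm. But that presumes the children feel level with the vanishing point, and they could be well above or below it. Their apparent eye level might also climb with the floor, leaving much less than a 15 cm change. I could then wrongly call their scaling immature.

So the last visit must supply a denominator for every child on each floor. Keeping the hood and posture unchanged and the bar at one clearance, I will ask them to slide a thin line until it looks level with their eyes. I want six settings per scene, three descending and three ascending, with scenes shuffled and a blank screen included to reveal general bias.

I will measure from the foot of the bar's posts in that scene to the average setting, then multiply by simulated bar distance over monitor distance. Clearance divided by this subjective height goes into my table next to the geometric ratio.

Evidence for subjective scaling is slim, and I cannot assume it extends to children. Confidence intervals on each ratio's within-child change will be my check.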